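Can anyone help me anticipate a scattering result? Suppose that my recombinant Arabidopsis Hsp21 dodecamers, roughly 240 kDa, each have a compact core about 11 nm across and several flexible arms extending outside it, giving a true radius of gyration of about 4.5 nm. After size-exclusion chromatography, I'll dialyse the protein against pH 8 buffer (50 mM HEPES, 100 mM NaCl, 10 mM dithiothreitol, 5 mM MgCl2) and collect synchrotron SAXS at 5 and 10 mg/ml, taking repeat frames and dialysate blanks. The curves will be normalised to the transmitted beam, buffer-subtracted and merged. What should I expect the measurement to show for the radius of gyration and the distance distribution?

Let's start with the particle. A uniform sphere 11 nm across has a radius of gyration of about 4.3 nm, so 4.5 nm fits a compact core with a little mass farther out.

Could neighbouring particles distort that? At 10 mg/ml we have about 40 μM dodecamer, with the cores occupying roughly 2% of the volume. The salt screens charge over about 1 nm, leaving mainly excluded volume. A rough hard-sphere estimate lowers the apparent radius by around 5% at 5 mg/ml and up to about 10% at 10 mg/ml. That is noticeable but leaves the overall picture intact, and our two concentrations let us correct it.

Aggregation would push the other way, and a few percent of large clusters could matter. But we have size-purified, soluble protein in reducing buffer, so we have little reason to expect them. We would look for a low-angle upturn, while repeat frames would reveal radiation damage.

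So we should expect a radius of gyration near 4.5 nm, perhaps 4.2 to 4.4 nm from the uncorrected dilute curve. We compare the concentration-scaled curves before merging, take the low angles from 5 mg/ml or extrapolate to zero concentration if they differ, and fit the Guinier region below about 0.29 per nm. The distance distribution should have one broad peak around 5.5 to 6 nm, with a weak tail from the arms extending past 11 nm to roughly 14 to 17 nm. That endpoint will be much less well defined than the peak.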